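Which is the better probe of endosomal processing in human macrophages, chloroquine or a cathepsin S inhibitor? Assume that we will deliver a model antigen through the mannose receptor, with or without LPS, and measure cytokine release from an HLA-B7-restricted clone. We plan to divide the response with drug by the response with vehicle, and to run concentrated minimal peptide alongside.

The choice follows from how the signal arises.

1. Write the response as R = f(C), where f saturates and C is the number of surface peptide-MHC complexes.
2. C depends on peptide supply P and available MHC-I, M. The ratio R(drug)/R(vehicle) alone cannot distinguish changes in these two.
3. Concentrated peptide may put f on its plateau, so an unchanged control cannot establish unchanged M.
4. We therefore measure m = HLA-B7 staining(drug)/HLA-B7 staining(vehicle), background-subtracted, on live cells at the assay's exposure.

Limited evidence shows that chloroquine can lower HLA-A2 despite normal peptide responses in human monocyte-derived dendritic cells. Whether that weakens presentation is unknown, and for macrophage HLA-B7 the loss is only a risk. In those dendritic cells, LPS can also make DC-SIGN-targeted presentation proteasome-dependent, so evaluate each state separately here and include a proteasome inhibitor.

If m falls, first try subsaturating peptide matched to the antigen response. Stability favors processing, pending independent confirmation, whereas a decrease leaves the route unresolved.

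Start with the cathepsin S inhibitor, which spares dendritic cell HLA-A2 at 5 µM over three hours, and keep it if m stays near one and viability and peptide responses hold.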